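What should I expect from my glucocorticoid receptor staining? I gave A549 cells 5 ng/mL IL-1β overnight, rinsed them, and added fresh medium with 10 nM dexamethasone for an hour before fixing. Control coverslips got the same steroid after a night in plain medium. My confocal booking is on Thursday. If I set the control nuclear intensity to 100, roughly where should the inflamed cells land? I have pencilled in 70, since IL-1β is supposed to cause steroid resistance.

Best answer: Pencil in about 100, because your rinse removed the IL-1β. A value near 70 applies when cells get the cytokine both overnight and during the steroid hour. Neither exposure alone should lower nuclear receptor detectably. Inhibition that takes hours to build need not survive an hour of washout.

To see resistance, add coverslips that are pretreated and then receive IL-1β again with the dexamethasone. These expectations rest on one cell line and one washout schedule, so a small lingering decrease is possible. Check by imaging both schedules together.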